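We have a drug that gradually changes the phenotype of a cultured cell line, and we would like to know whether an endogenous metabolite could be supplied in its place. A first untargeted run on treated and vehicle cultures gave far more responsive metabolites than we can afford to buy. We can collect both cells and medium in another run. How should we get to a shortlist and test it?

Rank metabolites by whether they respond to your drug and not to an inactive relative, and keep decreases alongside increases. The largest increases often have nothing to do with the phenotype. Meanwhile, an exported signal can fall in cells and be too dilute to appear in the medium table.

1. Choose a comparator sharing the drug's target or structure, and confirm that it lacks the phenotype. Check that it reaches its target, or the comparison will mislead you.

2. Use a pilot expression time course to pick a time before the phenotype develops. Profile cells and medium from baseline, vehicle, drug and comparator together. Six replicates is a reasonable start.

3. Remove medium ingredients and changes also seen with vehicle. Retain significant changes in either direction.

4. Run ANOVA with Tukey's test. The top tier contains metabolites for which drug differs from both vehicle and comparator, while those two look alike. Other drug–comparator differences come second, and shared responses last.

5. Integrate every candidate in the raw medium data by mass and retention time, without an intensity threshold. Move up those that rise, even if they fall in cells. Do not reject undetectable ones or require presence in both tables.

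6. Test the exact top molecules across doses, measuring phenotype and viability. Save class representatives for lower tiers, since close relatives can differ completely in activity.

7. Compare any hit with its structural neighbors and breakdown products. Measure its biosynthetic enzyme and trace labeled precursors, labeling each building block because a large internal pool can swamp one label. Exclude leakage from damaged cells before claiming secretion.

The evidence behind this strategy is narrow, and many decreases will just reflect consumption or slower synthesis. The last two steps tell you what holds in your cells.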